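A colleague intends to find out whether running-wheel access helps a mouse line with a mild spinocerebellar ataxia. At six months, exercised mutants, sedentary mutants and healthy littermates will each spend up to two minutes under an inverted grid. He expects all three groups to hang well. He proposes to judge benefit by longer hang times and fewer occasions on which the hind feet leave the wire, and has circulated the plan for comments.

Both endpoints need checking, because they mislead in another ataxic line. Sixteen-week-old woozy mice hang about as long as healthy controls but pause more, and the controls release their hindlimbs some twenty times as often. If his line behaves similarly, latency could miss a benefit, and his foot count could label improvement as harm.

He should film the trials for blind scoring and count releases, meaning hindpaws off while forepaws hold, apart from missed grasps and grip loss that causes a fall. He should also count pauses and sum their duration, trying a 1 s minimum on coded pilot videos. Latency and the number reaching 120 s stay in the report. Unequal hang times call for dividing counts and immobile time by time spent hanging.

Since the line and age differ, he should add beam walking and calculate Spearman correlations within each genotype. Fewer missteps with more releases, and more missteps with more immobility, would support reading releases as good and immobility as bad. Opposite trends would argue against it. The recommendation is to drop the foot penalty and complete this check before judging the wheels.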